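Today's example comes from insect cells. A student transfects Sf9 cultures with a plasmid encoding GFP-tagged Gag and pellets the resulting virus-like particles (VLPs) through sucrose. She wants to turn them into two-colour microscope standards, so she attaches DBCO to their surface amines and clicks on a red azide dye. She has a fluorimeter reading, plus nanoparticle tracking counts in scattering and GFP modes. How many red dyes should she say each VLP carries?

You may want to divide dye by particles and stop. But her pellet also contains extracellular vesicles, and budding from the same cells does not make two particles equally reactive. In HEK293 material, a vesicle minority can take nearly all the dye. We cannot assume that insect cells behave alike, so she must ask whether vesicles alone explain her reading.

Her vesicle fraction, f, is one minus the GFP count over the scattering count. Her mean dyes per particle, after subtracting a no-DBCO control, is M. If vesicles held everything, each would carry M/f.

Now she labels vesicles from mock-transfected Sf9 cells, matching culture history, vesicle concentration and reaction conditions. Call their dyes per particle E. Provided they resemble the vesicles in her pellet, each VLP averages (M − fE)/(1 − f), with replicate errors carried through. Notice that when E reaches M/f, nothing is left for the VLPs.

Finally, she images both colours and counts the share of green spots with a red peak within about 200 nm. If few qualify, she has no two-colour standard, however bright the tube.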